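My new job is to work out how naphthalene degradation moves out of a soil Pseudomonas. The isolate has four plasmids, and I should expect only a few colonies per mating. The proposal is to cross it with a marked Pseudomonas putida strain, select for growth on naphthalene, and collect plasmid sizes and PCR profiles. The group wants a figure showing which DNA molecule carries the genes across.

A quick figure could present one recipient's main product as the only route. Other recipients can yield other products. That is known for a Salmonella IncA/C–IncX1 donor, though labs get differing results and I must test it in Pseudomonas.

I'll grow independent donor cultures, divide each among several recipients, and label every typed colony with both origins. Then I can see whether products sort by strain or by culture. Even complete agreement would cover only the strains I tried. The figure will have one panel per recipient.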